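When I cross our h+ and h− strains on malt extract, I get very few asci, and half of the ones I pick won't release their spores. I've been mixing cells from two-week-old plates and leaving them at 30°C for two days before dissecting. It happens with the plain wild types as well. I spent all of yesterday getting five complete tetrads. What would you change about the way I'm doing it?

I'd switch to freshly grown cells and cross at 25°C. Cells from two-week-old plates mate poorly, and 30°C reduces mating and sporulation further. The asci that won't open are probably just immature. Since your wild types do it too, the conditions are much likelier to be at fault than the strains.

1. Patch both parents on YES and grow them for a day or so, until you have fresh, creamy growth.
2. Mix a match-head amount of each thoroughly in about 10 µl of sterile water, spot it on malt extract and let it dry. Leave the plate unsealed at 25°C.
3. Look under the microscope on days two and three. You want plenty of asci with four distinct, refractile spores. If the outlines are faint, wait another day, but don't leave them much longer, as ripe asci fall apart.
4. Streak a little along one side of a YES plate and use the needle to place ripe, intact asci at separate positions. Pick about half again as many as you need.
5. Leave that plate for three to five hours at 36°C, or overnight at about 18 to 20°C, which is better for temperature-sensitive strains. The walls break down by themselves, so you don't need enzyme.
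6. Separate the spores from the asci that have opened, and skip the rest. Picking in the late afternoon and dissecting next morning saves most of the waiting.

If asci are still scarce on day three, put a known h90 strain on the same medium. If it also sporulates badly, make fresh plates or try SPA, adding supplements for any auxotrophies. If it does well, check each parent against h+ and h− testers and recover any poor mater from the freezer. Iodine vapor gives a quick readout by turning sporulating patches dark brown, but it kills cells, so use a duplicate spot.

When you only need a particular genotype with scorable markers, random spore analysis is much quicker than tetrads.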